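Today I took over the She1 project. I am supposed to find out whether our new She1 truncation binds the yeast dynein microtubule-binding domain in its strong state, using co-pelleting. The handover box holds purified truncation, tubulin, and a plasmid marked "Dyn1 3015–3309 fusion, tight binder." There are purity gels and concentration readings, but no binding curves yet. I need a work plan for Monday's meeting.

The obvious move is to express what is in the box, mix everything and spin. But what would a faint She1 band tell me? The stalk helices' register sets this domain's conformation, and four residues are enough to change it. As a seryl-tRNA synthetase (SRS) fusion, 3019–3309 is 85:82, while my 3015–3309 would act as weak 89:82, whatever the tube says. I could blame the truncation for poor recruitment that the dynein construct caused.

So cloning comes first. I will sequence the old plasmid and keep it as my weak reference. For strong binding, I will place the globular domain, 3097–3220, directly between 23 residues of SRS's outgoing helix and 29 of its return helix, with no flexible linkers. That goes into the established mouse fusion vector. I can keep SalI, HindIII and an N-terminal GFP. I will express at 16 °C and purify at pH 8.0 to get concentrated protein.

Could my truncation need the stalk? Then I also need 3019–3309 with K3077C and A3250C oxidized to a disulfide, and reductant-free buffers, including the She1 stock. I cannot rank that against the graft without running both in one assay.

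Next I need affinities. Keeping polymerized tubulin T in excess, I will fit fraction bound = Bmax × T/(Kd + T). I expect around 1 µM for the graft and perhaps nine times that for the reference, though the latter is a shaky estimate.

She1 binds microtubules itself, so I will digest their tails with fresh subtilisin (1–2 mg/ml, 37 °C, 60–75 minutes), which spares dynein binding, and check that the truncation alone stays in the supernatant.

Then I will titrate each fusion at fixed She1 and plot recruitment against fusion actually bound, since equal inputs will load unequally. A kinesin motor domain on SRS covers scaffold binding. This readout was established by imaging, so I must validate it for pelleting.

Finally, the graft's state is only inferred. Before claiming a preference, I will compare whole motor domain without nucleotide and with ATP plus vanadate.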